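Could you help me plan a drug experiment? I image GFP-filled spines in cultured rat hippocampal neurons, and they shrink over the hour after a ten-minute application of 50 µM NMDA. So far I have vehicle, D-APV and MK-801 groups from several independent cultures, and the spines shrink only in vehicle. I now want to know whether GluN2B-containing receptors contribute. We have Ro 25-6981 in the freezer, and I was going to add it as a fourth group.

Go ahead with Ro 25-6981, applying about 1 µM well before and during NMDA, alongside vehicle-treated sister cultures. This allosteric inhibitor misleads when agonist binding drives shrinkage without ion flow, and such cases need a glutamate-site competitor such as conantokin-G. However, the pore blocker MK-801 prevents your shrinkage, which points to a need for current, and current is what Ro 25-6981 reduces. Compare volume loss using independent cultures as replicates. Less shrinkage would support a GluN2B contribution, although protection may be partial because some current remains.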